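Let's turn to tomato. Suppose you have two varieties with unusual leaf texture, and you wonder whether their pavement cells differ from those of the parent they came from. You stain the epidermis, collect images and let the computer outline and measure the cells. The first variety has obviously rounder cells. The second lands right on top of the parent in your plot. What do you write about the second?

Write "no difference" now, and you could be calling a more-lobed variety normal. Think about which cells a computer finds easily. Compact ones tend to get through, while sprawling, wavy ones may be dropped or chopped up. Take those away from a more-lobed variety, and what remains looks like the parent. And your round variety? It proves sensitivity in the easy direction only.

So put the outlines back on the pictures and see what was left out. Then choose cells without the computer. Hide the labels, draw a line from corner to corner, and trace every whole, sharp cell it touches. Calculate solidity, which is area divided by convex hull area and falls with deeper lobing.

Your line favors big cells too, so ask, within that traced set, whether missed cells differ from detected ones. Now compare variety with parent both ways, counting plants as replicates. If detection follows shape, or the answers conflict, trust the tracing.

The evidence here is slim and comes from Arabidopsis, so tomato needs its own check. You may still write "no difference," provided the traced confidence interval excludes a change that matters.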